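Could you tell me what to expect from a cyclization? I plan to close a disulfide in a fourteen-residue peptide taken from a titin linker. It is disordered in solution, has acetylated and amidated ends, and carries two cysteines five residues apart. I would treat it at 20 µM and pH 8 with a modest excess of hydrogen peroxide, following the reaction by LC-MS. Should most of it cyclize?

The usual fear is that chains will join to each other, but at 20 µM ring closure is strongly favoured.

My other question would be whether the added reagent has to get past anything, since a target behind a barrier can seem unreactive. Some plant hormone sprays, for instance, fail to restore fertility, possibly because they never reach the anthers inside closed buds. Cysteine pairs within titin's folded Ig domains similarly stay mostly reduced after days in peroxide, probably because the fold excludes it, and 1 mM CuCl₂ is added to convert them overnight.

That difficulty requires a packed core, and your short, disordered peptide has none. Both thiols are bathed in solvent, so expect mainly cyclic monomer, 2 Da lighter than the starting material. Use peroxide alone as planned, and purify once the reduced peak has gone.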